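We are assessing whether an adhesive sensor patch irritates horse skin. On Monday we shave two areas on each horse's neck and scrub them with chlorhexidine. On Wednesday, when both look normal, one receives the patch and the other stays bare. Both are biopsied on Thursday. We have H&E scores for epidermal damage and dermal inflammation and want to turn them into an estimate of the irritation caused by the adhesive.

Start with what each biopsy has been through. Shaving and scrubbing can leave horse skin microscopically ulcerated and inflamed days later, however normal it looks. As rough bookkeeping:

Bare site = normal skin + preparation injury.

Patch site = normal skin + preparation injury + patch effect.

Subtraction appears to isolate the patch effect. However, epidermis that is already missing cannot be lost again, so a harmful adhesive can give a difference near zero. Nor can these two sites reveal the size of the preparation term.

The design follows from this. Add a biopsy of untouched skin, and score the epidermis and each dermal layer blind. Within each horse, calculate bare minus untouched to estimate preparation injury, then patch minus bare to estimate additional damage. Blame the adhesive only for that excess. If the bare sites are ulcerated, a zero difference leaves epidermal safety unresolved.

Above all, shrink the preparation term by clipping gently and postponing shaving until just before biopsy. That remedy is untested and healing time is unknown, so check it with pilot biopsies.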